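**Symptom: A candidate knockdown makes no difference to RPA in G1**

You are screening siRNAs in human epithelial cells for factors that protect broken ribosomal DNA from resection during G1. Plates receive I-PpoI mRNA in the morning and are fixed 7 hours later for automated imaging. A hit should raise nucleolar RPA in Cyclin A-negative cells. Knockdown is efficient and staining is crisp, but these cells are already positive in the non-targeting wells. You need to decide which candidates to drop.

**Likely cause:** The plates were fixed after control G1 cells had begun resecting. They typically show little nucleolar RPA through 2 hours, then acquire it from roughly 4 hours onward. By 7 hours, the restriction you hoped to disrupt may no longer be visible. Continued cutting is a plausible but unproven reason.

**Remedy:** Keep all candidates until you have retimed the assay.

1. Fix control wells 0, 1, 2, 4 and 6 hours after transfection, since the window differs between lines.
2. Use γH2AX to verify similar damage with and without Cyclin A.
3. Take the RPA cutoff from wells expressing inactive I-PpoI. Within each group, divide damaged cells above the cutoff by all damaged cells.
4. Select the first time at which both groups are damaged and S/G2 cells exceed background. Expect about 2 hours.
5. Rescreen at that time, looking for premature RPA in G1. Confirm that MRE11 inhibition reduces it.

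**If the signal looks faint:** Optimize staining and count foci inside nucleoli as well as at their edges. Extending the incubation risks erasing the contrast again.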